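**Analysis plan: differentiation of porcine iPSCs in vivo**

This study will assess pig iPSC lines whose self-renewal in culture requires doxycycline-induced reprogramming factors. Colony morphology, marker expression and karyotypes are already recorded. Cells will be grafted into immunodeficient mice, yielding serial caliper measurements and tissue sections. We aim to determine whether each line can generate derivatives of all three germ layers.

Tumor size will determine when doxycycline ends, and harvest will follow within a week. Established grafts can remain transgene-dependent and lose half their diameter in that time. A short induction followed by a month of withdrawal could therefore make a capable line appear negative.

1. Cultures will receive 2 µg/mL doxycycline until collection. Each NOD-SCID mouse will receive 1.5 million cells subcutaneously without matrix.
2. Groups will contain at least six mice, since perhaps only half will develop tumors. A group without doxycycline will be followed for the same total duration.
3. Treated mice will drink water containing 2 mg/mL doxycycline from injection until their tumor approaches 10 mm. We will allow two to four weeks for appearance and about seven to reach size. Humane limits take priority.
4. Each mouse will then receive plain water and be measured daily. We will harvest on day seven, or sooner if the diameter halves or falls to 5 mm.
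5. Sections will undergo histology and staining for βIII-tubulin, smooth muscle actin and SOX17, because morphology can miss a layer. A positive call requires each marker to overlap with a donor reporter or pig-specific marker.
6. If more mature tissue is needed, we will pilot longer withdrawal in additional animals and choose the harvest day from their regression curves.

A positive result will be reported as three-lineage differentiation after transgene-supported growth. It will not establish complete reprogramming or the ability to contribute to chimeras.

Support for these timings is narrow and may not extend to karyotypically normal lines. Some lines may form no tumors despite induction. Whether withdrawal is necessary for differentiation, or would eventually eliminate the tumor, is unknown. We will therefore plot individual growth curves to check the schedule. Any line found to self-renew without transgenes will undergo the ordinary assay.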